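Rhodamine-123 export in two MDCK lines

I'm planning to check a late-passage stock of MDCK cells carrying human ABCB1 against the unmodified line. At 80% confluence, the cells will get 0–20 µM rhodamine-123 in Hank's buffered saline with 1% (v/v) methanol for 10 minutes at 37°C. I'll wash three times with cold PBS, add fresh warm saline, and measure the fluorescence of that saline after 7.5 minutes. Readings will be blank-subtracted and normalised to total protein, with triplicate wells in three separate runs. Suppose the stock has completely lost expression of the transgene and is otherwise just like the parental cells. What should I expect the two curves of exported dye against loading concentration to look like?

Let's follow the dye from the loading solution. It enters the cells, some collects in mitochondria, and some is pumped straight back out by the dog's own P-glycoprotein. With the human transgene silent, both lines do all this equally, so we start with equal stores.

Could the methanol damage the cells and turn our export into leakage? We would need appreciable membrane or mitochondrial injury, and 1% for ten minutes is very unlikely to cause it. Both lines also get the same exposure, so a mild solvent effect wouldn't separate them.

Next we wash, losing free dye and a little of the store, while some dye stays on the plastic. In warm saline, part of the store leaves by passive movement and native transporters. Much remains in mitochondria, and a little may become rhodamine-110. These routes affect how much we read, but none differs between the lines, and protein normalisation handles modest differences in cell number.

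We should therefore expect two curves that overlap within experimental scatter. Both will start near zero and rise with loading concentration, roughly linearly at first and possibly bending at the top. The stock will still release dye, but subtracting the parental curve will leave approximately zero throughout.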